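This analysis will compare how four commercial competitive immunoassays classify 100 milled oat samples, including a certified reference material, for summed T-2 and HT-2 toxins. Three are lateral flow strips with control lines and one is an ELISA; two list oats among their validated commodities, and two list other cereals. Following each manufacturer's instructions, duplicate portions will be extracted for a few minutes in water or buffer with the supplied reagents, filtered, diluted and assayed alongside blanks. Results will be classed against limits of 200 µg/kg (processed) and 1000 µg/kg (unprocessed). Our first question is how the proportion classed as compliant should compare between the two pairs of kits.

A T-2 molecule in oats has often lost an acetyl group before sampling, so HT-2 usually makes up most of the sum. Once the flour is wetted, esterases in unheated grain can continue that conversion during extraction and any wait. A few minutes may add little, but either way the antibody mostly meets HT-2. As a rough illustration, if HT-2 is three quarters of the total and is recognised half as well as a T-2 calibrant, the kit reports about 63% of the truth. Samples at 300 or 1500 µg/kg would then pass their respective limits.

The molecule must also leave fatty flour for water within minutes, then pass through a filter in an extract thickened by β-glucan. Whatever stays behind lowers the result. Conversely, matrix that weakens binding at the test line reads as extra toxin in a competitive assay. Oat validation offers some protection against these effects, but does not guarantee equal recognition of the two toxins. Blanks and control lines reveal neither shortfall, and one reference material tests only one level and toxin ratio.

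I would not expect the compliant proportions to match reliably or to divide neatly by validated commodity. Expect differences between individual kits, with those recovering or recognising HT-2 poorly passing the most samples, including some over the limit, even if oats are listed. Obtain each kit's cross-reactivity, measure both toxins by LC-MS/MS after organic extraction, and report false-compliant rates per kit at each limit. Agreement between the pairs could simply mean that both read low.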